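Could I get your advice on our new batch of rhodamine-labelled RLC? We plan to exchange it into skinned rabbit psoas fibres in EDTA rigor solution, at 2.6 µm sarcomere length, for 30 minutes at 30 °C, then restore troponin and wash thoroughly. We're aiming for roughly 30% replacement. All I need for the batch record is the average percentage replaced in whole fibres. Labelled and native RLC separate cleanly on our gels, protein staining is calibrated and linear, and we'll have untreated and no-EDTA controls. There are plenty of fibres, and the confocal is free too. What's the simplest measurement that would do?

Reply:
The choice turns on whether the labelled share of RLC in a dissolved fibre fairly represents the share replaced on myosin. Exchange may be greater near the surface than in the core, or vary along the sarcomere with filament overlap, though results on the overlap effect differ between labs. That would matter for interpreting a local optical signal, but dissolving whole fibres averages over both, which is just what your record needs. Confocal intensity would add attenuation with depth, possible rhodamine quenching and a separate calibration, while telling you nothing about the native protein.

Labelled RLC could also stick without replacing anything and inflate its band. Thorough washing should remove most of that, and your no-EDTA fibres will show roughly what remains. A little true exchange can occur in that control at 30 °C, so a faint band there would be unsurprising and would hardly affect an approximate figure.

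The opposite possibility is that EDTA removes native RLC and leaves sites empty, shrinking the denominator. With labelled RLC available during the incubation, vacated sites should largely refill. The essential light chains stay bound under these conditions, so any substantial shortfall would already be visible against them when you compare exchanged and untreated lanes. Troponin loss and restoration do not enter the RLC ratio.

As for reading the bands, the usual dangers are overlap and a stronger band that saturates before the weaker one. Your clean separation and calibrated, linear stain deal with both. At the intended replacement, the bands will stand at about three to seven, which is comfortable to quantify, and because they share a lane, differences in fibre size or loading cancel.

I would pool several washed fibres, run them on one protein-stained gel beside your two controls, and record labelled RLC divided by labelled plus native RLC, multiplied by a hundred. You can be quite sure that will serve for the batch record, and you can leave the confocal unbooked.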